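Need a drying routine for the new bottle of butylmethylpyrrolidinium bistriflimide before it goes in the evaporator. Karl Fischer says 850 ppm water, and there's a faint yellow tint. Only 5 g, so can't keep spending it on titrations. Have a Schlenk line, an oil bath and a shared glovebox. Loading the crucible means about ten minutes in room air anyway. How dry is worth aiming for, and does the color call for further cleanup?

Aim for roughly 100 ppm, without titrating to prove it. Ten minutes in air will put some water back, and the evaporator will remove it again.

Stir the liquid in a Schlenk flask, evacuate slowly at room temperature until bubbling stops, then hold it at 70 to 80 °C overnight at 0.1 mbar or better, with a cold trap. Backfill with dry gas and store it in the glovebox, taking out only one load at a time.

After loading, degas at about 100 °C with the shutter closed until the pressure levels off, then ramp slowly.

A faint yellow tint usually means trace impurities, and charcoal cleanup would cost you material. Send the first evaporated portion onto the shutter, and purify only if outgassing persists or the films show contamination.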